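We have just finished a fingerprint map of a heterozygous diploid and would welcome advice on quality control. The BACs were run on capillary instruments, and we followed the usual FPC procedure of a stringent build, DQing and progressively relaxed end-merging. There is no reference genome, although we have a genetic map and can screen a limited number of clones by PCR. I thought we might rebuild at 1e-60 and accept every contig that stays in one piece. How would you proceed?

Staying in one piece does not show that a contig is correct. Unrelated regions can share enough bands to join in a stringent build, and your test could pass most such chimeras. The DQer has the same weakness, because it too relies on tightening the cutoff.

Use the questionable (Q) clones it left behind. For each final contig, calculate Q clones over all clones, then work downward from the highest value to around 20%. Disregard very small contigs with one Q. Include contigs carrying markers from different linkage groups, especially Q-rich ones.

Next, screen several clones from each part with mapped single-copy markers. Two or more clones on one linkage group and two or more on another confirm a chimera, and widely separated clusters within a group also need attention. A solitary conflict warrants only removing or reassigning that clone. Try your stricter rebuild on confirmed cases, divide the survivors by marker position, and recheck the pieces.

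Results from different groups disagree, so treat 20% as a provisional guide to testing. Save some PCRs for late merges and random low-Q contigs, and search more widely if they prove faulty as often.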